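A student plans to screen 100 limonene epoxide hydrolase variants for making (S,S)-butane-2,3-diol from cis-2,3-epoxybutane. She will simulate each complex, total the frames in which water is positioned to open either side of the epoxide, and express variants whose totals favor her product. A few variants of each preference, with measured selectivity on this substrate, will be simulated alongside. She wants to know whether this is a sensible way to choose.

**When are such near-attack conformation totals known to mislead?**

With cis-stilbene oxide, they misidentify this enzyme's major product about half the time. Bulky or conjugating groups on the reacting carbons are the warning sign.

**Does her substrate carry that warning?**

No. It is small and aliphatic, and counting reportedly works for such epoxides in this hydrolase.

**What should she do?**

She should proceed as planned. Once her controls show that the totals recover both preferences and beat guessing the commoner one, she should filter on them and express the hits.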